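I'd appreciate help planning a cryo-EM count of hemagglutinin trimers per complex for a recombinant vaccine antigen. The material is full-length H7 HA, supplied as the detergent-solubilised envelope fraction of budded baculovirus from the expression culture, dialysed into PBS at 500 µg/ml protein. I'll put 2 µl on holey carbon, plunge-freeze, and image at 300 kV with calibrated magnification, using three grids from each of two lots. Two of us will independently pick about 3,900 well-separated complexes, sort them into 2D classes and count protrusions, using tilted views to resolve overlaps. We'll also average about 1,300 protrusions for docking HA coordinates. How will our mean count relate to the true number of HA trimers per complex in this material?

Let's list what is in that envelope. Budded baculovirus carries its own abundant fusion protein, GP64, and nothing described separates it from HA. Both are membrane-anchored trimers of roughly 200 kDa and broadly similar length, around 13–15 nm. As dialysis removes detergent, their anchors will cluster, probably producing mixed rosettes as well as some containing only GP64.

Now we size that up. Our 500 µg/ml is total protein, and GP64 could easily rival HA. If it supplies a quarter to half of the spikes, a six-spike complex holds only three to four and a half HA trimers, so we overcount by roughly 1.3- to 2-fold. Tilting and agreement between counters won't establish identity, and an average of 1,300 mixed protrusions could still accept an HA model at modest resolution.

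A mixture of cleaved and uncleaved HA matters little, because either form gives one spike per trimer.

Our mean will therefore count total spikes and most likely overestimate HA trimers per complex. We should measure the HA-to-GP64 ratio by quantitative mass spectrometry, then identify spikes with anti-H7 or anti-GP64 Fabs. Purifying HA before detergent removal would also give an unambiguous count, but of different complexes from those in this material.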